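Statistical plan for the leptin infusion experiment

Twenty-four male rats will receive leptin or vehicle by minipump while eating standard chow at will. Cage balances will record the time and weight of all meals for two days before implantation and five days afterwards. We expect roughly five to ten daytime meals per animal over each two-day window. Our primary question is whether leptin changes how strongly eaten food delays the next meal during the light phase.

We will regress each complete daytime interval on modelled gut fullness, because dividing by meal size ignores leftovers and confounds baseline waiting with food-dependent delay. Beginning at zero after a long pause, fullness after each meal will equal its grams plus max(0, √(prior fullness) − k × preceding gap/2)². A shared emptying constant k will be chosen to predict held-out control intervals, then varied by ±50%. Using `interval ~ fullness * treatment + (1 | rat)`, we will compare slopes and waits at matched fullness. Distinguishing heightened sensitivity from slower emptying would require separate emptying measurements.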